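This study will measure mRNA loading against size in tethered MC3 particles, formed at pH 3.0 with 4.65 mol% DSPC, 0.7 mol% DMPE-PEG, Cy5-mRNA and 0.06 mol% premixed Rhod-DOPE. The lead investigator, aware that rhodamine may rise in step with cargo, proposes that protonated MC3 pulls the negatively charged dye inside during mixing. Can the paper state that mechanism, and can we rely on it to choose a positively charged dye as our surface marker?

We will state that premixed Rhod-DOPE fluorescence in these particles grows approximately with the cube of radius, so that cargo divided by rhodamine is nearly constant across sizes.

We will offer charge only as a possible explanation. The dye is probably distributed through the interior, but its unsaturated anchor might simply dissolve in the core, and intensity scaling cannot separate those accounts. For the same reason, we will not choose a surface marker by charge. Cationic DiI-C18 may report area, but that is less certain than for labelled PEG-lipid.

The analysis needs neither mechanism. After correcting for bleed-through and evanescent decay, we will tally cargo-poor particles separately. Cy5/rhodamine will give loading per volume, and the cube root of rhodamine will give relative radius, since a square root would make a doubling look almost like a tripling.

For area, we will formulate with 0.35 mol% Atto-488-DMPE-PEG and 0.35 mol% unlabelled DMPE-PEG, and use the Atto-488 signal, which follows radius squared in this formulation.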